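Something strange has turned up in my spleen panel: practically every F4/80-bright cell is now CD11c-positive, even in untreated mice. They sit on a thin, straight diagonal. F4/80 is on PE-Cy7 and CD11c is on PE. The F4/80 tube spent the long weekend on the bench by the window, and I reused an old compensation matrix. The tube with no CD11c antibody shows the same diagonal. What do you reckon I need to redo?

Your F4/80 PE-Cy7 has almost certainly degraded in the light. A damaged tandem emits more in the PE channel, and the old matrix undercorrects for it. The diagonal in the tube without CD11c shows that the signal isn't CD11c staining.

Replace the vial, restain and make a new matrix from single stains run that day at the same settings. The PE-Cy7 control must use the same vial as your samples, be at least as bright and get the same fixation. To confirm the cause, run the old and new antibodies separately on beads and compare their uncompensated PE signal.

Repeat the CD11c FMO too. The diagonal should disappear, although red pulp macrophages are autofluorescent and can be genuinely CD11c-low. If it persists, look at unstained spleen. A diagonal there means autofluorescence, which is best handled by moving CD11c to APC or BV421 and gating against the FMO.

You may be able to rescue the existing files by recompensating with a single stain from the damaged vial, ideally one from the same day. Dim CD11c will remain unreliable, so repeat anything that depends on it, and check other runs since that weekend. Keep the new vial dark at 4°C and never freeze it.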